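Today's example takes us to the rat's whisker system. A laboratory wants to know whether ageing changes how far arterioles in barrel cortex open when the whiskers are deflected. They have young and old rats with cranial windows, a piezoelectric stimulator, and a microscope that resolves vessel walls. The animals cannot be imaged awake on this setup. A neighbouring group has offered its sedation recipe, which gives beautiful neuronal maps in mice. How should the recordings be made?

Choose the drug for what it does to vessels, and if that recipe contains chlorprothixene, leave it out, even as premedication. Pilot light isoflurane alone, taking the mouse figure of about 1% as a reference and confirming that your rats are adequately anaesthetised.

Why turn down beautiful maps? In mouse auditory cortex, chlorprothixene can all but erase arteriolar dilation while the wide-field neuronal signal carries on. Stimulating for longer does not bring it back. If that happened here, young and old rats would look equally unresponsive, and you would miss any effect of age.

You may object that isoflurane is a vasodilator. It is, but dose matters. In mice at 1%, resting diameter changes little, and the evoked response is slower but at least as large. Past about 1.5%, it is reported to shrink, probably because the vessels are already open.

So keep induction short, use the same maintenance level at both ages, and wait for a steady diameter. Map the active barrels and identify arteries with intrinsic imaging at two wavelengths. Pick vessels of matching width and depth, since both influence latency. Deflect the whiskers, perhaps for 2 seconds initially, and record long pilot traces to decide your peak window and the gap between trials. Then average, subtract baseline diameter from peak diameter, divide by baseline, and multiply by 100. Give the baseline, onset time and peak time alongside.

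Now, the evidence is slim even in mice, laboratories do not all agree, and we are changing both species and cortical area. Check for yourselves that young rats dilate far more with stimulation than in blank trials, and pilot the old rats too. If responses are feeble and resting vessels are wide, suspect the isoflurane dose. And remember that learning how coupling normally works still calls for an awake animal.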